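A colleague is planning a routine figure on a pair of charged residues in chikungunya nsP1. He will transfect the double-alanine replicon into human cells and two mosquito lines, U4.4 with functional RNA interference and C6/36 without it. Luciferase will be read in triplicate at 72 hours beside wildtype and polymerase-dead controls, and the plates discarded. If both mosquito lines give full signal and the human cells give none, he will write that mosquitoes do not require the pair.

The plan throws away the material that could support its conclusion. Exactly this pattern occurs with a known chikungunya double-alanine replicon, and wildtype sequence turns up in the mosquito cells. It does so with or without functional RNA interference, so agreement between his lines offers no assurance. His controls would not notice either.

He should extract RNA on each of the three days and, above all, sequence the two codons from both mosquito lines at 48 to 72 hours. RT-PCR with Sanger sequencing will do, accompanied by the starting transcript and a minus-reverse-transcriptase reaction.

Even a partial wildtype peak bars him from presenting luciferase as the mutant's fitness. He could then try another verified clone, with the same sequencing afterwards. Clean mutant traces call for quantitative RT-PCR showing amplification well beyond polymerase-dead, followed by the full coding sequence to look for compensatory changes. Any host-specific claim must also account for growth temperature and how well each line amplifies wildtype.

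The experiment should go ahead with RNA collection added, and the figure's conclusion should wait for the traces.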